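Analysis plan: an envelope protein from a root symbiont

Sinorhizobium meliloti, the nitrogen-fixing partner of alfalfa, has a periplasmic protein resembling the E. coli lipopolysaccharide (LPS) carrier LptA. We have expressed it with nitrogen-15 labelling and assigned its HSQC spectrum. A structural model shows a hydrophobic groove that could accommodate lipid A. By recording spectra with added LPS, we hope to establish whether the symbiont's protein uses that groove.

The main decision is to work with purified smooth LPS, complete with O-antigen. A groove that recognises lipid A might suggest using truncated, rough material. However, losing the water-loving chain makes LPS harder to disperse, and motionless peaks could then mean only that the ligand was inaccessible. Adding detergent is no guarantee against this. Any negative result with rough material will be retested with smooth.

Doses will be expressed by mass because chain lengths vary. They will rise from 0.1 mg/mL to around 0.8 mg/mL in identical buffer without detergent, approaching 2 mg/mL only if peaks stay strong but barely move.

Each spectrum will yield two quantities per residue. The first is intensity relative to protein alone. A general collapse, which some proteins show at 0.2–0.5 mg/mL, suggests attachment to micelles and leaves the groove question open. The second is √(ΔδH² + (0.14ΔδN)²). Values above two standard deviations that gather along the groove will support its use, even without saturation.

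These doses are borrowed from E. coli transport proteins and may not carry over, so a pilot sample will come first.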